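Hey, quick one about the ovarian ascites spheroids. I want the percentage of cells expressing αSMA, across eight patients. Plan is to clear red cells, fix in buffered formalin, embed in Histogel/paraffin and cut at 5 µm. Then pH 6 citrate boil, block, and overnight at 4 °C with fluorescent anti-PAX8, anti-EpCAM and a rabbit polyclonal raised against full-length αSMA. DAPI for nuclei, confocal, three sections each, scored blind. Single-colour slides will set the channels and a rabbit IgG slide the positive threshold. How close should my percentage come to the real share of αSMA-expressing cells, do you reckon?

The antibody is what worries me. αSMA is over 90% identical to β- and γ-cytoplasmic actin, and its most distinctive part is a short stretch at the N-terminus. A polyclonal raised against the whole protein is likely to recognise shared epitopes unless it has been depleted against the other actins. Every cell in your spheroids has plenty of those, so even modest cross-reactivity could turn PAX8/EpCAM-positive tumour cells falsely positive.

Your controls won't catch that. Rabbit IgG measures nonspecific sticking, and single-colour slides deal with bleed-through, so real binding to β-actin would pass both.

I'd switch to an N-terminus-specific monoclonal such as 1A4, and check it on identically processed tissue in which vessel smooth muscle should stain while ordinary epithelium and lymphocytes stay dark.

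As planned, your percentage could be far too high, possibly approaching all cells even if few express αSMA. I wouldn't treat it as an estimate of the real share until you've changed the antibody or shown that it is isoform-specific.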